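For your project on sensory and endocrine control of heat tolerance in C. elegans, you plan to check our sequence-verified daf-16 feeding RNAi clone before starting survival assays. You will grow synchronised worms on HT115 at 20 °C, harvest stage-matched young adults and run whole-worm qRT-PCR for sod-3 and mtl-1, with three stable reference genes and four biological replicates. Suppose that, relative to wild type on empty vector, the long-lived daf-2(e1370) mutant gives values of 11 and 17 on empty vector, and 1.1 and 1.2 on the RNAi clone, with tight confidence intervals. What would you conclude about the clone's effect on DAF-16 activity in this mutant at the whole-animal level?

On empty vector, the mutant has 11 and 17 times the wild-type levels of sod-3 and mtl-1, as expected when reduced insulin signalling releases DAF-16. On the clone, these fall about tenfold and fourteenfold, removing roughly 99 percent of the excess in each case. With four biological replicates and tight intervals, noise is not a plausible explanation.

The assay measures the abundance of two transcripts relative to reference genes, so I would ask what else could lower both. A shifting reference could, but three stable ones make that unlikely. Differences in age or embryo content could dilute somatic transcripts, and daf-2 worms develop slowly, but these are stage-matched young adults. Both mutant groups eat HT115 at the same temperature, which accounts for diet and for the allele's temperature sensitivity. RNA made by the feeding bacteria can contaminate a measurement of daf-16 itself, but it should not amplify with primers for these downstream genes.

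Each gene also has other inputs, including oxidative stress for sod-3 and metals for mtl-1. However, an unrelated effect would have to return both almost exactly to baseline, just as losing their shared regulator would. With a sequence-verified clone, daf-16 knockdown is much the simpler explanation.

A whole-worm extract could hide activity remaining in a small number of cells, particularly neurons, which respond poorly to feeding RNAi. That would matter for a later claim about DAF-16 in sensory neurons, but it does not undermine a conclusion about the animal as a whole. Likewise, wild-type worms have some DAF-16 activity, so values near one do not mean the protein is absent.

I would conclude that the clone strongly suppresses the elevated DAF-16 activity of daf-2(e1370), returning its transcriptional output, as reported by these two targets, to approximately wild-type levels in the whole animal. I am confident in that reading and would proceed to the survival assays under the same feeding conditions, without further validation of the clone.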